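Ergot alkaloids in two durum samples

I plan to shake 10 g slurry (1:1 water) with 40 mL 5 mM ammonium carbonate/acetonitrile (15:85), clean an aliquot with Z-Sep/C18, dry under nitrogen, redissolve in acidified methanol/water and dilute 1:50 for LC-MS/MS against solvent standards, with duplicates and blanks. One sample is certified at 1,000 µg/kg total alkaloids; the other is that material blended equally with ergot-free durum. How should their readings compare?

Let's follow the amounts through. Our 10 g of slurry holds 5 g of durum, so the certified sample contributes 5 µg of alkaloids to about 45 mL of liquid. That is roughly 110 ng/mL, or 2.2 ng/mL after dilution if we redissolve to the original aliquot volume. The blend gives half that. Individual alkaloids will be at tenths of a nanogram per millilitre or less, which a sensitive triple quadrupole can measure. Minor ones could drop below quantification in the blend, but they would have to carry a substantial share of the total to distort the comparison.

Next we ask whether solvent standards could mislead us, since they correct for neither cleanup losses nor ion suppression. Both samples are durum, processed at the same mass, so any fractional loss should be nearly equal and cancel in the ratio. To bend the ratio we would need something concentration-dependent, such as a small pool of sorbent sites removing a fixed amount. With abundant matrix competing for those sites and only a twofold concentration difference, that is unlikely to be large. After the fiftyfold dilution we have only about 2 mg of grain equivalent per millilitre, so suppression should also be slight.

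We might also worry about epimerisation during extraction, drying or standing in acidified solvent. That exchanges the -ine and -inine forms, so it largely leaves the total intact provided we calibrate and sum both. Keeping the vials cool and dark and running them together will limit any remaining difference.

So we should see the blend read about half the certified sample, nominally 500 against 1,000 µg/kg, assuming it is well mixed and we calculate on 5 g of grain. Incomplete recovery may pull both somewhat lower, and the certified sample will show us by how much, but the ratio should stay close to 2:1.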